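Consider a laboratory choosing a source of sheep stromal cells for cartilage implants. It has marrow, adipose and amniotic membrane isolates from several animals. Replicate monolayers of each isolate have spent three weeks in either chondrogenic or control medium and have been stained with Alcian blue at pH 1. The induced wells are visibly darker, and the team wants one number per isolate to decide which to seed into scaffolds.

Start with what holds the dye. Let M be the dye in extracellular matrix, N the number of cells, and c the average dye inside each cell. Ignoring background, the total is

T = M + Nc.

Cartilage requires M, but overall darkness and extracted dye report T. An isolate with little M and large c can therefore match a good isolate on the plate and fail in a scaffold.

Dividing by cell number gives T/N = M/N + c, which still contains the cellular term. Subtracting the control gives ΔT = ΔM + Δ(Nc), which isolates matrix only if induction leaves cellular staining unchanged. That cannot be assumed. The terms do differ in position, however, so we must locate the stain before measuring it.

1. Extraction erases position, so image first. Photograph coded wells at 10× and 20×, in brightfield for colour and phase contrast for outlines.
2. Nc follows cell bodies, whereas M extends between and beyond them. Use this to class each field as unstained, intracellular, extracellular or mixed.
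3. Stacked cells look dark even when M is zero, so class dense clumps as unresolved unless their edges reveal matrix.
4. Only extracellular and mixed fields demonstrate M. For each well, calculate f = (extracellular fields + mixed fields) / fields examined, and note how many were unresolved.
5. For each isolate, calculate S = mean induced f − mean control f. Pass it only if the difference is reproducibly positive.
6. Rank passing isolates by S, treat differences within replicate scatter as ties, and list the results by tissue.

This reasoning explains how to catch false positives, but S is unvalidated and may not rank isolates within a tissue. Test it in sheep cells by growing the chosen isolates and one reject in scaffolds for 28 days, then examining safranin O, type II collagen protein, type I collagen and mineralisation.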